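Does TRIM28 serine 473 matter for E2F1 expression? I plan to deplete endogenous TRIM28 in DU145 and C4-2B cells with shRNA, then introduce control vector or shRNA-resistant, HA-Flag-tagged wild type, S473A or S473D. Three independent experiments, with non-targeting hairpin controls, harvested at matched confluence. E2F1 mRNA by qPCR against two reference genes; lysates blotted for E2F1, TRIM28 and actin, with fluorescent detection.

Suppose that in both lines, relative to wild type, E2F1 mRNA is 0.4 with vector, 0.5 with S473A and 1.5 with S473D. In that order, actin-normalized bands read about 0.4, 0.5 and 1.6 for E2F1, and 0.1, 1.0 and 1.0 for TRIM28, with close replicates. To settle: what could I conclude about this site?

My first thought is that the substitutions could change TRIM28 stability, so that I would really be comparing protein doses. Going from 0.1 to 1.0 in TRIM28 raises E2F1 from 0.4 to 1.0. On a rough linear estimate, S473A would have to sit at about a quarter of the wild-type level to give 0.5, and S473D at nearly double to give 1.5. Both read 1.0, and fluorescent detection should readily resolve such differences. Residual endogenous protein contributes only about a tenth of the signal, so it cannot hide a missing construct. Abundance does not explain the pattern.

I also wonder how faithfully the mutants represent phosphorylation. Alanine removes a hydroxyl group, and aspartate carries about one negative charge against nearly two for phosphate. If substitution simply damaged the protein, though, I would expect both mutants to lose activity. Instead, against a wild-type rescue of 0.6 above vector, S473A gives only 0.1 and S473D gives 1.1. Those opposite effects fit a charge-dependent function, with wild type partly phosphorylated, and show that the response has not saturated at the wild-type level.

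I would conclude that serine 473 matters for TRIM28's support of E2F1 mRNA and protein in both lines. At equal TRIM28 abundance, S473A barely rescues, while S473D exceeds wild type by 50 to 60%. This strongly supports phosphorylation at the site promoting E2F1 expression, although it does not identify the kinase or show direct action at the E2F1 promoter.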